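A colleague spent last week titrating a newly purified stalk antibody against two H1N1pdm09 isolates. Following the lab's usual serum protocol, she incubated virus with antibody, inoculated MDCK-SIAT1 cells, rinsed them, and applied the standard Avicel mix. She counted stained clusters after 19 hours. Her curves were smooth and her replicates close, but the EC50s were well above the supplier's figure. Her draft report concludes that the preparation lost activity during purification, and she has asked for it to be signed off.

Signing this off could condemn a perfectly good preparation. The antibody was absent for the 19 hours in which foci developed. Although stalk antibodies block fusion, they can also limit spread, possibly by binding newly made HA on infected cells. Removing them after adsorption can raise the EC50 severalfold to more than tenfold, and close replicates cannot reveal that bias.

She should repeat the titration in triplicate with three schedules: antibody throughout, antibody only in the overlay, and her original rinse. In the first two, the 0.5% Avicel must contain the full final antibody concentration. The rinse series should reach about 100 times the expected EC50. She should decide beforehand to count only clusters of at least five cells, then fit 100 × (1 − treated foci / untreated foci) against log concentration.

A rinse EC50 far above the continuous value would implicate timing. An overlay-only value matching the continuous one would let her drop preincubation. Neither is guaranteed, since evidence across antibodies is lacking. She also needs the supplier's timing and focus definition before comparing numbers.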